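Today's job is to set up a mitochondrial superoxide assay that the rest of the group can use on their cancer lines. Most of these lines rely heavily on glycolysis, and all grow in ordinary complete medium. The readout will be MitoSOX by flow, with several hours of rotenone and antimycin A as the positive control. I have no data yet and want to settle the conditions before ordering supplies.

What will these cells do when I block respiration? They will carry on consuming glucose, probably making enough ATP and NADPH to cope. My supposed positive could then sit almost on top of vehicle, however generous the dose, and I would be tempted to blame the dye.

So glucose-free DMEM goes at the top of the order, with normal glutamine and cystine. I also want dialyzed serum, as the regular kind carries sugar. I expect little from starvation by itself. The big shift should appear when the inhibitors act during starvation.

After two warm PBS rinses, the cells will get that medium with rotenone at 0.5 µM and antimycin at 1, 10 or 100 µM for 4–6 hours. Then I'll stain with 5 µM MitoSOX for half an hour in sugar-free buffer, wash and run them with a viability dye.

Findings elsewhere conflict, so each line gets a pilot crossing drugs or vehicle with glucose or none. I'll keep the mildest, shortest treatment that clearly moves the live population.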